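Materials that associate with themselves can deliver less as more is added. In nanopore sensing, water contaminants called microcystins are recognised by brief dips in current as they enter a tiny channel. Overloading produces blockages that fail to clear, and useful events dwindle, possibly through sticking or double occupancy.

In computer simulations, ring-shaped probe molecules are added to coax protein pockets open. At high concentration they can pile into stacks, so fewer are free and openings may be missed. In each case, the nominal amount overstates the useful amount.

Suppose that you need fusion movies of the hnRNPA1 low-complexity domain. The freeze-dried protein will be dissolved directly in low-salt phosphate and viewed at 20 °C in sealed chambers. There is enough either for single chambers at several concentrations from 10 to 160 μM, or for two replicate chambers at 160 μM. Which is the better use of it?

The replicates stake everything on one high loading of a self-binding material. The domain matches the analyte or probe, and mergers match the useful events. Two stalled chambers could get the protein wrongly recorded as unable to fuse. A simulator can switch off stacking with an artificial repulsion, but here the practical remedy is the nanopore user's lighter loading.

The TDP-43 low-complexity domain, prepared this way, fuses in a narrow, modest range. More protein gives smaller, nonfusing droplets and eventually less turbidity. For hnRNPA1 this is only a suspicion, which the series will test.

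1. Find the lowest concentration giving droplets, and go up in twofold steps.
2. Match final pH and sample age.
3. Do not infer from faint turbidity that a sample is near saturation.
4. Dilute stalled, concentrated samples twofold in the same buffer. Watch several minutes for larger droplets or added cloudiness.
5. Record at the concentration where contacts most often merge.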